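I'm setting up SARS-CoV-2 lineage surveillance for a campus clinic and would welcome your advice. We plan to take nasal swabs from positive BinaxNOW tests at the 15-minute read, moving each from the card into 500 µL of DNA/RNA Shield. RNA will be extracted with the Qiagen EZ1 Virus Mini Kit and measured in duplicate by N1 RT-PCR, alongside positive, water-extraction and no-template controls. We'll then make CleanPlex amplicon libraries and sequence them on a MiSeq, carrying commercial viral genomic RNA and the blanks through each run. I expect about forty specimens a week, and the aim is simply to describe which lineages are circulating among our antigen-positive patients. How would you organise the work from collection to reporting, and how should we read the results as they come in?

The swab's time in antigen buffer might seem a risk to the RNA, but exposure lasts only 15 minutes before Shield inactivates nucleases. Antigen-positive swabs usually carry abundant virus, and short amplicons tolerate fragmentation. Even a tenfold loss would add only about 3.3 cycles, leaving most specimens sequenceable.

Transfer each swab at the read, recording a coded identifier and date. Extract and run N1 in weekly batches, keeping pre- and post-PCR work separate. Prioritise specimens with Ct below roughly 30, and sequence them with your controls in one MiSeq run. Trim primers, mask poorly covered positions, and assign lineages with current Pangolin or Nextclade, aiming for at least 90% genome coverage. Accept runs when the reference RNA gives its expected sequence and the blanks have negligible viral coverage.

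Go ahead as planned, and read passing genomes as the lineages circulating among your antigen-positive patients. Report weekly counts, including failures, and pool about four weeks for proportions, since forty specimens give margins of up to roughly 15 percentage points.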